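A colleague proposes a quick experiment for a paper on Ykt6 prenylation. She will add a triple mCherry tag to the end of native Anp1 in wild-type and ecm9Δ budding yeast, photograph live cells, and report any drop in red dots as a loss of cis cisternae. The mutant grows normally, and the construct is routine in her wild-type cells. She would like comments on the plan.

Normal growth does not vouch for the marker. Anp1, like Mnn9, is hard to tag this way in BY4741 ecm9Δ and is reduced in its purified Golgi, though the evidence is only failed construction and one purification approach. She should first tag ANP1 and the tolerant SEC7 locus in both her strains, trying another marker or tag if only mutant ANP1 fails. Even with a strain, fewer dots could mean less marker, so she should compare total and punctate fluorescence. I would accept lost cisternae only with agreement from a cis marker that is not a glycosyltransferase.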